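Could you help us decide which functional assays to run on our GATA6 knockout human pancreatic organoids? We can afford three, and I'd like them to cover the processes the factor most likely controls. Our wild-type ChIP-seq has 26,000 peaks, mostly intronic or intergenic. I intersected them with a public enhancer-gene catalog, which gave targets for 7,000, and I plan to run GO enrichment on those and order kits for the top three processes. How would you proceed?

Restore the other 19,000 peaks before ordering anything. Link catalogs are so incomplete that filtering on them can hide the very processes you should assay.

Give peaks within 5 kb of a start site to the nearest gene. For distal peaks, use catalog targets wherever a peak falls in a linked enhancer, keeping its original boundaries, since padding hurts more often than it helps. Send every leftover peak to the nearest start site. Links reliably improve on proximity only with that fallback. Then run Poly-Enrich and choose three distinct processes passing FDR < 0.05.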